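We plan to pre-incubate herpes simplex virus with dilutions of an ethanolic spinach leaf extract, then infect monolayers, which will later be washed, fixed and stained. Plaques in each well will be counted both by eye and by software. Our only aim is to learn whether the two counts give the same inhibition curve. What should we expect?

Green colour might seem likely to confuse the camera, but the extract is washed away before imaging. A crude mixture also raises the possibility that a commonplace trace compound is doing all the work. In leaf extracts, pheophorbide A can do that even with dark incubation. Labs differ on this, so people seeking new antivirals should check by measuring it and selecting for protection above its own curve.

That matters when a conclusion depends on what caused the inhibition. Yours concerns two counts of the same wells. Even if the pigment prevents every missing plaque, both methods have the same remaining plaques to count.

Expect matching curves if the software counts accurately, with disagreement most likely where plaques merge. Go ahead with the extract as it is, cover a wide range of plaque numbers, and compare the paired counts well by well.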